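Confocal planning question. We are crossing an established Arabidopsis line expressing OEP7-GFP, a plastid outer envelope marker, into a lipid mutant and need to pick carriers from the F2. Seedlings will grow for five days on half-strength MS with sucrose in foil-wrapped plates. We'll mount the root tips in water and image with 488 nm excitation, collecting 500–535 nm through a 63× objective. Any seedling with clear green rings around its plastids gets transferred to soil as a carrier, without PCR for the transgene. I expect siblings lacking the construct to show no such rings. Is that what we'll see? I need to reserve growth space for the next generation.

For this selection to work, a green ring has to mean GFP, so I am asking what could draw one in a seedling without the construct. Chlorophyll is essentially absent from dark-grown root tips and emits in the red anyway. Protochlorophyllide also emits well beyond 535 nm and belongs mainly to the etiolated shoot.

Flavins and wall phenolics can contribute in the 500 to 535 nm window, but they should give diffuse signal, small puncta or cell outlines. Columella starch grains can look ringed in transmitted light, yet a 488 nm reflection should be rejected by that detection band. Could the lipid mutation create fluorescent structures? It might alter plastid shape or produce droplets, but unstained lipid is hardly fluorescent at these settings, and mounting in water introduces no dye. I cannot find a credible source of crisp envelope rings.

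The more plausible error runs the other way. Silencing, weak expression in hemizygotes or poorer targeting in the mutant could hide a true carrier. That would cost a few usable seedlings without putting noncarriers into soil, and an established marker line makes it a modest concern.

For space, a single insertion inherited through a hemizygous F1 should give about three quarters carriers, of which one third are homozygous for the marker. If the lipid mutation is unlinked and transmits normally, about three in sixteen F2 seedlings will be both carriers and homozygous mutants, and one in sixteen will be homozygous at both loci. The rings will not tell you the lipid genotype.

I expect, with high confidence, that siblings lacking the construct will show no such rings. Go ahead with visual selection without transgene PCR, and reserve room for roughly 75 plants per 100 screened if you keep every carrier, of which about 19 should be homozygous for the lipid mutation.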